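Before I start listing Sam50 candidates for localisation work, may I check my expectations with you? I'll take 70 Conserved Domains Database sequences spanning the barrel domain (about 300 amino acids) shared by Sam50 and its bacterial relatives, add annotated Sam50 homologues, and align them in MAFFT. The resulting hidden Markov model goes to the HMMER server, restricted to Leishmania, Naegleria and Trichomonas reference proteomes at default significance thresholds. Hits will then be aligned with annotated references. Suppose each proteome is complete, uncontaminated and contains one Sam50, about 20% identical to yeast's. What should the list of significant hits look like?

Let's start with what profile searches assume. Their scoring grew largely from soluble protein families, and it relies on conserved positions, alignable sequence and reasonably ordinary composition. Our barrel sits in a membrane, but it has those properties: about 300 positions, conserved motifs towards the C-terminus, and none of the long hydrophobic stretches that make helical membrane proteins troublesome.

Could we pick up any barrel through its alternating hydrophobic and polar residues? Tom40 or a porin would have to match enough of our particular strands and loops, in order, to reach significance. They belong to a different, 19-stranded family, whereas Sam50 has 16 strands, so shared alternation should earn only weak, patchy scores. True relatives would score well, but these organisms lack plastids, and we have excluded bacterial contamination.

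Could 20% identity be too low? It would be marginal for a pairwise search, but we are pooling position-specific information from diverse sequences, including Sam50 itself, which normally gives enough sensitivity.

So we should expect a very short list, most likely three proteins, with one Sam50 from each proteome aligning over much of the barrel. Any borderline extra should stand out in your follow-up alignment by its poor coverage. We can go ahead as planned.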